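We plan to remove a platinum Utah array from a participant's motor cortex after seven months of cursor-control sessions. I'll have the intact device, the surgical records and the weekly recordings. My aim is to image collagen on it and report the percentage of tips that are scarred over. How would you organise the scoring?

Match the covering's vessels to the pre-implant cortical photograph before scoring any scar. On arrays from human cortex, tip collagen can include native pia, so it doesn't prove fibrosis. Image the uncleaned device by second-harmonic generation, trace the vessels, and overlay traces and electrode grid on the photograph. Shared paths identify pia, though scar may accompany it. Then check that region's weekly recordings, because large spikes argue against failed penetration. Report matched covering as containing native pia, and the remainder as collagen-rich adherent tissue of undetermined origin.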